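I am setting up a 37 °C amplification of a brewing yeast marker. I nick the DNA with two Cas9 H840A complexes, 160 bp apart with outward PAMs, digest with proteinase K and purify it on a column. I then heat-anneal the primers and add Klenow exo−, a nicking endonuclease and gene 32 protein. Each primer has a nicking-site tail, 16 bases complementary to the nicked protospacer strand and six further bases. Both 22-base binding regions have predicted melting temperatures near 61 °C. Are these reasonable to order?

Yes, order them. The melting temperature of the full 22-base binding region is the appropriate figure for your workflow.

That figure becomes misleading when Cas9 is still on the DNA during copying. The bound protein apparently halts Klenow at the far protospacer, leaving a strand that the second primer can grip only with the bases extending between the sites. Those bases must then exceed 50 °C unaided. Your protease digestion and column remove Cas9 before any polymerase arrives, so copies can run through the far primer site and all 22 bases have partners.

Proceed with the ordinary checks. Leave the tail out of the initial Tm calculation, enter your actual salt and primer concentrations, and screen the pair for hairpins and complementary 3′ ends. Make sure the amplicon has no internal site for your nicking enzyme.

For a first run, try 50 nM of each primer for 90 minutes, alongside a known positive and a water blank. Confirm the product with a probe against its middle, since primer dimers become more prominent when template is scarce.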